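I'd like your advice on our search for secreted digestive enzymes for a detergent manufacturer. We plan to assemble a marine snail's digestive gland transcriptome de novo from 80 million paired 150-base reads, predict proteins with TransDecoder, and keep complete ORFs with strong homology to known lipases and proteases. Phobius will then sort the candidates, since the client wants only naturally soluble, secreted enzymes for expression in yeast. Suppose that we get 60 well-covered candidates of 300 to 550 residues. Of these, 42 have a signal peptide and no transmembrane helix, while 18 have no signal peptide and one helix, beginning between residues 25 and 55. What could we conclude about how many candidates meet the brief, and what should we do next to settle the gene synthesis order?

The obvious reading is that 42 candidates qualify and 18 are membrane anchored. Anchored proteases with one helix near the N-terminus do exist, but all 18 helices falling in this narrow window also raises the question of whether the starts are right.

Poor assembly is unlikely with good coverage, and truncation would tend to remove a signal peptide rather than move it inward. However, a complete ORF only needs a start and a stop, and TransDecoder can choose an in-frame ATG upstream of the real start. The added residues could make Phobius read a signal peptide as a transmembrane helix.

Assuming that a signal peptide's hydrophobic core normally begins near residue 5, the extensions would be 25 − 5 = 20 to 55 − 5 = 50 residues. With equal base frequencies, such stretches lack a stop with probabilities of (61/64)^20 ≈ 0.38 to (61/64)^50 ≈ 0.09. An upstream ATG is also needed, and AT-rich sequence would contain more stops, so this shows plausibility without establishing how many are affected. Real cytoplasmic tails have similar lengths, and neither coverage nor catalytic-domain homology separates the two explanations.

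Thus 42 candidates are predicted to meet the brief, while 18 remain unresolved. Before ordering, inspect those 18 for an in-frame methionine shortly before the helix, restart each protein there, and rerun Phobius. Add to the 42 those that gain a convincing signal peptide and cleavage site with no remaining helix, using the corrected sequences, and leave out the rest. Because trimming can make a true anchor resemble a signal peptide, require the new start to agree with the N-termini of secreted homologues.

Some of the 18, possibly most, are likely to be recovered. Confidence in that is moderate, but the check takes only hours and could raise the order from 42 to as many as 60.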